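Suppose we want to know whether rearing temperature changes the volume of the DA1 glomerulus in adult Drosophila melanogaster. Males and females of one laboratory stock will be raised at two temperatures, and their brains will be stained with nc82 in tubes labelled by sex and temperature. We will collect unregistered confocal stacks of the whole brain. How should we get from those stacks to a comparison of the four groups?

The nc82 antibody marks neuropil, so a stack samples each neuropil structure as a series of cross-sections. What we should read from it depends on which quantity is unknown.

If sex were unknown, we would seek the strongest evidence of male enlargement. That lies in the protocerebral ring, arch and lateral junction, which we would inspect along with the pars intercerebralis. Attending only to DA1 would leave that evidence unused.

Here, however, sex is written on the tubes, and the unknown is the volume of DA1 itself. Protocerebral shape does not give that volume, so the ordinary glomerular measurement is the right one.

A slice in which DA1 has area A represents a slab of volume A × d, where d is the calibrated spacing between slices. Adding the slabs gives:

V = d × (A₁ + A₂ + … + Aₙ).

Therefore, outline DA1 in every slice of the coded stacks, calculate V, and average the two sides to obtain one value per fly. Compare those values between temperatures within each sex.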